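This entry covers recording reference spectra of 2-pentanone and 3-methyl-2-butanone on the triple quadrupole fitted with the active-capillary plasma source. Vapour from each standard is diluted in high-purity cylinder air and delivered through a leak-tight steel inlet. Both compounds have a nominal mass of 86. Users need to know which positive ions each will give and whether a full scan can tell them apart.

1. Scan a blank from m/z 10, because the reagent ions determine the spectrum. Peaks at 37 and 55 indicate water clusters, whereas 29 with 30 and 32 indicates dry chemistry.
2. If 29 dominates, expect fragments with little MH⁺ or NO⁺ adduct. This ion is probably N₂H⁺. Nitrogen's proton affinity is 494 kJ/mol and a small ketone's is about 810–840, so proton transfer releases enough energy to break up almost every ion without collision energy.
3. Bubble about three quarters of the flow through pure water for at least eight minutes. Gentler protonation then gives MH⁺ at 87 and its hydrate.
4. Record collision spectra of 87 in argon, starting near 20 V, to predict the dry fragments.
5. Return to dry gas at unchanged settings and let the reagent ions stabilise. Total signal may fall tenfold or more. Expect strong 45 from the straight-chain isomer, while branching can favour 41, 43 or 59.
6. Keep separate dry and humid references. The evidence comes from one instrument, so repeat step 4 and the dry scan after changing interface voltages.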